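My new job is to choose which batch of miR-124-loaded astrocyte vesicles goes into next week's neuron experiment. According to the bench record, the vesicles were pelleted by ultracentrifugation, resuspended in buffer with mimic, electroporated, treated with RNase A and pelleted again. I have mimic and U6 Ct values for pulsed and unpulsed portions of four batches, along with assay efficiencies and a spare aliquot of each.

I should rank the batches by ordinary pulsed-to-unpulsed enrichment and keep the preparation as it is. I would worry about hidden loading if the mimic had met antibody-coated beads, which hold RNA through washing and digestion and need blocking with poly(A) beforehand. These vesicles were pelleted and pulsed in suspension, so there were no beads to block. Adding carrier could even reduce measured loading.

For each assay, I will take ΔCt as unpulsed minus pulsed and express efficiency as the amplification factor per cycle, E. Each batch then scores E_mimic^ΔCt_mimic divided by E_U6^ΔCt_U6. I will check that storage matched and that the unpulsed baselines are similar, and I will treat differences within replicate scatter as ties.

Electroporation can still make aggregates that resist RNase, so I will split the leading batch's spare aliquot between nuclease alone and nuclease with detergent. If the mimic survives the first and disappears in the second, that batch goes forward. Whether it delivers working miR-124 is for the neuron experiment to establish.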